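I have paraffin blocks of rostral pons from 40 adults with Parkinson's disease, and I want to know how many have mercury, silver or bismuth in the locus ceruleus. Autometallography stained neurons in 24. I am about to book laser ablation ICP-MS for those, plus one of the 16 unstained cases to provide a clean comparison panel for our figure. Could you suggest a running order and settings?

Autometallography develops only reactive inorganic deposits, whereas ablation measures an element in any chemical form. Although the stain responds to far smaller amounts, your unstained cases may therefore contain readily mapped metal.

1. Book all 40 cases, using sections adjacent to the stained ones. This matters most. Allow for eight or more of your 16 negatives to show a metal, most likely silver, and choose the comparison panel afterwards. That expectation rests on limited evidence from other donors, so let your own maps test it.

2. Confirm that each staining run included a known positive. Use a counterstain-only section to distinguish neuromelanin from grains, and record the percentage of neurons with at least ten grains.

3. Ablate 7 µm sections with a 50 µm spot, collecting silver-107, mercury-201 and bismuth-209, plus phosphorus for cellularity. Locate the nucleus from the stained neighbour, since iron does not reliably mark it, and compare the same side.

4. Score the maps without seeing the staining scores. Set thresholds from blanks and surrounding tissue, require signal to follow the anatomy, and distrust cut edges. Check doubtful silver against silver-109 and processing blanks.

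5. Tabulate cases as positive by both, stain only, ablation only or neither. Divide the ablation-only count by 16 and give a binomial interval to show how often a negative stain misled.

6. Where both are positive, treat the mapped elements as candidates for the grains. Before calling the grains silver, pretreat an adjacent section with potassium cyanide under your laboratory's cyanide procedures and restain it. Loss supports silver, while persistence points to mercury or bismuth.

If controls pass, ablation-only cases suggest an unstainable form, perhaps organic, although proof needs speciation analysis. Stain-only cases suggest deposits below the ablation limit. Describe double negatives as having no metal detected.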